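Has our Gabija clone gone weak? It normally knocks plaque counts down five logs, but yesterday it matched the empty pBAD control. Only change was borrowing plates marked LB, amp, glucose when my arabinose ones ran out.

Your clone is very probably fine. The pBAD promoter needs arabinose and is repressed by glucose, so on those borrowed plates the cells made almost no Gabija and behaved like the empty vector.

To confirm it and get going again:

1. Pour fresh LB amp plates with your usual arabinose concentration (0.2% is typical) and no glucose. Add filter-sterilized arabinose once the agar has cooled to about 55 °C.

2. Grow the clone and empty vector without glucose and induce as you normally do. Including arabinose in the top agar helps keep expression up as the lawn grows.

3. Spot the same phage dilutions on both strains, using the new plates and, if any are left, the glucose ones. You should see the five logs return on arabinose only.

If you need to plate today, use plain LB amp plates and add enough arabinose to the overlay for the whole plate, about 250 µL of 20% stock for 25 mL. Adding it to the glucose plates is unreliable because the repression persists.

Only if protection is still missing on arabinose would I restreak from the freezer stock, try fresh arabinose and sequence the plasmid. Record yesterday's result as a repressed control, since it is useful evidence that protection depends on expression.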